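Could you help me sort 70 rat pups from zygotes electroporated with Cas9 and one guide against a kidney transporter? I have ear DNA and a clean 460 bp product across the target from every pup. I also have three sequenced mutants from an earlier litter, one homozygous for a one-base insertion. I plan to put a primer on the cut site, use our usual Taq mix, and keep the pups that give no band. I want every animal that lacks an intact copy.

First make your sequenced mutants go blank, testing both annealing temperature and magnesium. At the usual 1.5 mM MgCl₂, Taq can extend a primer mismatched by a small indel, so you could discard true knockouts.

Use a 20-base protospacer primer ending on the PAM's first base, with a partner 150–200 bp downstream. Run an annealing gradient in your mix for 16–30 cycles, including Tm +4 °C. Labs disagree on whether heat alone is enough, so let your controls decide.

Alongside, supplement magnesium-free buffer to 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂. Use 200 µM dNTPs, 0.2–0.5 U Taq and 0.5–1 ng of your product per 25 µl, for 40–45 cycles, annealing at or above Tm. Work just above where wild type vanishes, probably at 0.8–1.0 mM. Accept conditions only if wild type amplifies in three repeats and mutants stay blank, then check that about 1% wild type in mutant DNA shows.

Run the pups under standard and selective conditions beside wild type. Sequence the selective negatives, since in-frame indels may retain function.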